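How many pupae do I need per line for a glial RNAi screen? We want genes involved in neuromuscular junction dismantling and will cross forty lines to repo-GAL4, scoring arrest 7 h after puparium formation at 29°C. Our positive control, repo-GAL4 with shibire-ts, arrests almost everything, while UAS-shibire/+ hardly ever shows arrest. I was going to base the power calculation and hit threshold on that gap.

Best answer: First score repo-GAL4 crossed to your background strain, side by side with both pilot genotypes. This driver alone can produce something like 50-70% arrest, which would make even inert RNAi lines look like hits against UAS-only flies. The figure is not widely confirmed, so use your own measurement. Recalculate the gap as shibire arrest minus the higher control, and set sample size and threshold from that baseline, counting pupae as replicates. If little room remains below 100%, backcross or choose a cleaner driver before screening, because larger samples cannot widen it.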